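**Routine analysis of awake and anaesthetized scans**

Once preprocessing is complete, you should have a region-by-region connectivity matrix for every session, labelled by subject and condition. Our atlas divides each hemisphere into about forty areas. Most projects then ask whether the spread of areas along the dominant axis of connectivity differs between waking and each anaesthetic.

1. Enter your main diffusion embedding settings in the project log, so results cannot steer them. We use cosine similarity, 10% row density and alpha 0.5.
2. Always add normalized angle at BrainSpace sparsity 0.9, 0.5 and 0.1, which keep 10%, 50% and 90% of connections. This step matters most. The first is conventional, yet can miss narrowing that appears with cosine or fuller matrices. Sweeping alpha adds little.
3. Make sure each affinity graph forms one component, because breaks exaggerate spread. If one fails, lower sparsity for all sessions.
4. Subtract the smallest first-gradient value from the largest. Test conditions within one configuration at a time, as each has its own scale.
5. Repeat for gradient two, and sum the areas' squared distances from their centroid across three gradients, because changes may lie off the first axis.
6. Publish every configuration's standardized effect and note disagreements in direction. Our preference for cosine is provisional, and readers need to see whether conclusions depend on it.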